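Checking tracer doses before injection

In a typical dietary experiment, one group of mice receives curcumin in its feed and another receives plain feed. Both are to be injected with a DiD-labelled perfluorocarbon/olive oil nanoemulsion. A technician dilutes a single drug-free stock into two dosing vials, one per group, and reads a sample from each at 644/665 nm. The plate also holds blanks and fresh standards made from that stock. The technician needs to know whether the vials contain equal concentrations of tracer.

A common standard curve is appropriate. Separate calibration becomes necessary when a drug packed into the droplets alters the dye's brightness, as curcumin does to DiD in spite of their distant spectra. In this case the curcumin is in the feed and has never touched the samples, all of which derive from one stock. Subtract the blank, convert each reading to concentration within the linear range of the standards, and multiply by any dilution factor. If the two values agree within pipetting error, equal volumes will deliver equal doses.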